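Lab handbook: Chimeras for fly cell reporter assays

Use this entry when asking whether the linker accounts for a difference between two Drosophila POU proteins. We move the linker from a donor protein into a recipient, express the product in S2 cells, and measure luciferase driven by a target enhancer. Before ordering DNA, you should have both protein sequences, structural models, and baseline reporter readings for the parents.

1. Mark each homeodomain's entire opening run of arginines and lysines, because it may begin before the annotated domain.
2. Match both ends of the runs, gapping the shorter internally. Gapless alignment can disguise a donor arginine as linker, which may sharply reduce activity.
3. Join the donor linker, ending before its run, to the recipient's complete run. Accept length changes so that only the linker is replaced.
4. Test disputed residues both ways beside wild type at matched expression, since this precaution rests on one mouse protein pair.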